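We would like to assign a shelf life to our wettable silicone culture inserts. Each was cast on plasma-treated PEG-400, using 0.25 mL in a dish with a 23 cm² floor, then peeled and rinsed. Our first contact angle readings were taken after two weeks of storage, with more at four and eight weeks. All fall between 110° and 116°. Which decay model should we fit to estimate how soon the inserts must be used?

A quick fit would say that the coating wears off within two weeks, when it was probably never there. Your PEG was about 110 μm deep. Past roughly 50 μm, the plasma skin fails to close or survive casting, probably because its folds cannot reach the floor for support. The result is ordinary hydrophobic silicone.

Start the storage series again with layers of 20–30 μm. Weigh each dish after Ar/O2 activation, add 2.3 g of PEG, and drain it under vacuum with the opening angled downward at 35°. Try 60 minutes, then adjust until reweighing shows 51–78 mg left. Run the plasma and cast only where the skin is continuous and matte.

Measure several spots on the day of peeling, requiring about 20° or less, and confirm PEG by infrared. Then follow separate inserts weekly and later monthly. Expect good wetting for at least a week and a drift toward 50–70° over months. Evidence on ageing is sparse, so set shelf life by when your own inserts cross your acceptable angle.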